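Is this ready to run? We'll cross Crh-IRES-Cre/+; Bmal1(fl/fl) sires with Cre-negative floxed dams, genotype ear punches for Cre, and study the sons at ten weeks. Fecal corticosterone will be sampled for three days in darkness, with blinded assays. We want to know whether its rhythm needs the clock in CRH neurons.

Best answer: Not yet, because nothing shows how many target cells are actually hit. Survivors of an incomplete intervention can do the job of the whole group. Tracer users meet such gaps too: small injections skip the earliest-born cortical neurons in mice, which then get misclassified.

Your missed cells would be CRH neurons with working clocks, giving a false negative. Your cross supplies at most one Cre copy, which can leave paraventricular BMAL1 and corticosterone rhythms intact, presumably from incomplete recombination.

Make both parents Cre carriers, and genotype wild-type and knock-in Crh alleles to find the Crh(Cre/Cre); Bmal1(fl/fl) quarter. Handle side effects with Crh(Cre/Cre); Bmal1(+/+) controls. Published outcomes are inconsistent, so compare CRH and BMAL1 co-staining at both doses before expanding.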